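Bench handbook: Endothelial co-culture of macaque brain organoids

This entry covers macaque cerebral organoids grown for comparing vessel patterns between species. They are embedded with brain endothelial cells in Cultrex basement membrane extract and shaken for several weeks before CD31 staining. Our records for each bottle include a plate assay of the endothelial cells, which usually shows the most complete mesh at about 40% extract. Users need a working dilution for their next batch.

1. Start at 80% extract, even if the plate record looks poor there. The droplet is a short-lived carrier whose breakdown lets cells reach the expanding organoid and form networks on it.
2. Do not adopt the plate optimum, because that assay never tests handling. Geltrex droplets are already fragile at 60%.
3. Blend 20 µL of extract with 50,000 cells in 5 µL on ice. Cells added after gelling make less stable networks.
4. Embed on dimpled Parafilm for 30 minutes at 37°C, then rinse gently into anti-adherence-treated plates to avoid tearing and sticking.
5. Support both cell types with 1:7 endothelial to organoid medium and 50 ng/mL VEGF. Rest for three days in expansion medium before shaking in maturation medium near 85 rpm.
6. Run 70% and 90% alongside, at 2,000 cells per µL, because these values come from limited human Geltrex experience and may not transfer.
7. Record surviving droplets, droplet area, CD31 connectivity and ingrowth in sections. Accept a thinner mix only if 80% vascularizes poorly and the replacement stays whole.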